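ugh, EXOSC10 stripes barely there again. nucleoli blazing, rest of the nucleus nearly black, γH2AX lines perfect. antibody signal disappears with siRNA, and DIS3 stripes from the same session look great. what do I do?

Add 40 nM actinomycin D for 1 hour before irradiating, and fix 30 minutes after the laser. EXOSC10 is so concentrated in nucleoli that stripes are hard to see, and inhibiting RNA polymerase I releases it into the nucleoplasm. DIS3 is largely outside nucleoli, so it avoids this problem, and your controls argue against bad antibody or insufficient damage.

Keep the dose low, because inhibiting polymerase II impairs recruitment. It suits HeLa, so titrate in other lines. Check release and background γH2AX with drug alone, and irradiate a drug-free dish too. Otherwise, pretreat all compared conditions equally, and omit it from repair assays.

For today's coverslips, or if stripes stay faint:

1. Open the raw images and lower the display maximum until the nucleoplasm looks mid-gray. The stripes may already be there.
2. Reimage with roughly three to five times the exposure, letting only the nucleoli saturate. Use confocal to limit nucleolar haze, save a short exposure too, and check a γH2AX-only sample for bleed-through.
3. Measure the γH2AX track against neighboring nucleoplasm, masking out nucleoli and their halos. Next time, aim the laser between them.
4. If the nucleoplasm is now bright but flat, fix at 2, 5, 15 and 30 minutes, since EXOSC10 may peak at a different time from DIS3.
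5. If that fails, remove soluble protein with cold CSK plus 0.5% Triton for 3 minutes before fixing. Skip RNase initially, since recruitment may depend on RNA.

Your fallback is EXOSC10/γH2AX proximity ligation, with your siRNA as the control.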